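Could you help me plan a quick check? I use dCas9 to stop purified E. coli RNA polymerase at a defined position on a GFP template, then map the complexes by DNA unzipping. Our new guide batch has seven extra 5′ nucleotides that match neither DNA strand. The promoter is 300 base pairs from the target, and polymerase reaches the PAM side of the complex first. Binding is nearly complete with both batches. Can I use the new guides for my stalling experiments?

Yes, go ahead with your usual batch check. Unpaired 5′ nucleotides are a concern when polymerase arrives from the PAM-distal side. There it rezips the DNA bubble and displaces the guide from its 5′ end, and a dangling tail probably helps the separation start. Your polymerase meets the PAM-proximal side, so it does not attack that end of the hybrid. You can expect a strong block from both batches, with no need to trim or redesign anything.

1. Stall polymerase, bind dCas9 at your normal concentration, and wash out free protein.
2. Unzip a sample of molecules in each chamber to record starting occupancy.
3. Chase for your standard time, keeping GreB conditions the same for both batches, and then quench.
4. Unzip again and score where polymerase stopped and whether dCas9 remains.
5. Allow for templates that never carried dCas9 or lost it spontaneously, since polymerase passes those without a collision.

Corrected read-through should be near zero. Once you have seen that in replicate chambers, carry on with the new batch.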